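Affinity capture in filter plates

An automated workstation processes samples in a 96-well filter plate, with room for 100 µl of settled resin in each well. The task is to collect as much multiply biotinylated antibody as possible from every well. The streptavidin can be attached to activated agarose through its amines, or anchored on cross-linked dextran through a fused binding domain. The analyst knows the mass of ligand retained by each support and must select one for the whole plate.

Fill the wells with whichever resin gives the larger product of molar ligand density and targets bound per ligand. Anchoring through a domain spares binding sites that random coupling may damage, but the domain and its linker probably occupy extra bead surface. A saturated dextran resin can therefore carry only about a third as much ligand as agarose coupled at 1 mg/ml. Even if each anchored molecule binds half as much again, the well captures about half as much.

First convert each loading to nmol/ml by multiplying mg/ml by 1,000 and dividing by the assembled ligand's mass in kDa, including all fused parts. Next multiply by two usable sites per tetramer and by a provisional efficiency, 0.5 for amine coupling or 0.75 for anchoring. For a 150 kDa antibody, multiplying the result by 0.15 gives mg/ml, and each well holds one tenth of a millilitre.

These factors are poorly established for other targets and for brief contact, and sparse coupling can reverse the order. Overload a few wells at the workstation's actual timing, measure both unbound and eluted antibody, and routinely load 80% of the measured capacity.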